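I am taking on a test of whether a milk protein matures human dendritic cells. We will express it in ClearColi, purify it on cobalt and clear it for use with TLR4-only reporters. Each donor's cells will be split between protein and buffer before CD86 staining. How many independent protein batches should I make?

Donor variation is the obvious concern, but each donor supplies their own baseline.

What bothers me is clearing every batch on the absence of one response. Something can be active and still lack what a given detector needs. A protein can bind DNA, for instance, while a nuclease attached to report that binding cuts nothing, probably because its linker is too short to reach.

My detector needs TLR4 agonism, and ClearColi's leftover stimulants, probably lipoproteins, can raise CD86 without it. Every batch could reproduce the same false effect.

Three batches seem a reasonable start, provided each gets polymyxin B resin, which can sharply reduce even TLR4-silent activity. I will try 200 µl per milligram for 8 hours at room temperature. Cells that detect synthetic lipopeptide may still under-report these contaminants, so I will compare matched treated and untreated doses on THP-1 reporters with added TLR4, MD2 and CD14. A batch counts once its working dose is indistinguishable from buffer.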